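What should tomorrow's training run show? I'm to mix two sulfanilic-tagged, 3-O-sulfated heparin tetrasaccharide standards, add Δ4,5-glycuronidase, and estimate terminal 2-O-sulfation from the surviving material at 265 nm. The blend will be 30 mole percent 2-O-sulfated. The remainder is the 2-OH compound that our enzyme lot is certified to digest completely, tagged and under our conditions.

I'd be equating "uncut" with "sulfated", and a test that needs more than the feature of interest can stay silent for other reasons. In heparin digests, many tetrasaccharides of this class survive with a free 2-OH, some probably for want of a neighbouring 6-O-sulfate. That inflates apparent 2-O-sulfation, which is why unknowns need 2-O-sulfatase and an ultraviolet cross-check.

For that error to arise, though, the tube must hold a 2-OH compound that the enzyme refuses. My only 2-OH compound is the very one it's certified on.

I expect that peak to disappear and the other to stay, leaving about 30% of the tetrasaccharide. I'll run the digest as written.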